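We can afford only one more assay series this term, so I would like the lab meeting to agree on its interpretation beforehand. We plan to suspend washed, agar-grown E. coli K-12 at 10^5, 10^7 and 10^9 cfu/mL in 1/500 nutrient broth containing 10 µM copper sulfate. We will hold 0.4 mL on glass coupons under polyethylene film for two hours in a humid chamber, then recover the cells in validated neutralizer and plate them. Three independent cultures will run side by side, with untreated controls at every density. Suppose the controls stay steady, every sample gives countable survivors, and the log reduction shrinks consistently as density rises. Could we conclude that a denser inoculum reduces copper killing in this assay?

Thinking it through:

Washing leaves a trace of growth medium, and because that trace rises with inoculum, it could bind copper and imitate a density effect. However, 10^9 cells occupy only about a microlitre. If an equal volume of medium accompanied them from the agar and washing removed just 90%, the densest suspension would gain a 1/10,000 dilution of medium. That is about 5% of the broth deliberately present in every sample, too little to be a convincing alternative explanation.

Equal added copper also does not mean equal exposure per cell. A 10 µM solution contains about 6 × 10^15 ions per millilitre, giving 6 × 10^10 per cell at the lowest density and 6 × 10^6 at the highest. Cell envelopes and released material can bind much of the latter amount, so free copper may fall substantially. Dense suspensions may also deplete oxygen under the film, altering copper toxicity. Both changes would be caused by the inoculum, however, so they are possible routes for the proposed effect and do not undermine it.

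Growth or uneven recovery could distort the reductions, since very dilute broth supports proportionally more growth in a sparse population, and a fixed loss to glass matters more there too. Steady untreated controls at each density make both explanations unlikely. Continued killing after recovery is covered by the validated neutralizer.

Counting limits could create a trend if some samples fell below detection, but all are assumed to give countable survivors. A plate with 100 colonies has a sampling error of about 10%, or 0.04 log, and log reduction is a ratio, so starting with more cells does not itself shrink it. A consistent ordering across three independent cultures run side by side would be hard to attribute to plating noise.

Given the stated results, the meeting can conclude with good confidence that a denser inoculum reduces copper killing in this assay. The series can proceed as designed.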